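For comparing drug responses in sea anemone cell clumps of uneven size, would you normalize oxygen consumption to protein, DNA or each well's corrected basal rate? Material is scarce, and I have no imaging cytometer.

I'd use each well's own basal rate. For acute drug responses, it cancels out differences in clump size and costs no material. Use the corrected rate only after checking that rotenone/antimycin gives a stable floor well below baseline in your anemone cells, because a small, noisy denominator produces enormous false responses.

1. Run a pilot with a few wells, starting at 1 µM of each inhibitor and titrating up if needed. Read until the trace flattens, since clumps respond slowly. As a rule of thumb, I'd want corrected basal to be at least half the total rate and several times the scatter of the blanks.

2. If that holds, take four or five baseline readings and average the last three. Subtract the floor from both the drug and basal rates, divide one by the other, and compare with vehicle wells.

3. If inhibition is weak or erratic, divide by uncorrected basal for the whole experiment and report it as total oxygen consumption. Inspect the absolute changes too, and set a minimum basal rate for inclusion beforehand.

DNA is the better choice when you pretreat with drugs or compare groups whose basal respiration may differ, since baseline normalization would hide that effect. PicoGreen is sensitive enough for small samples and needs only a fluorescence plate reader. Freeze the material after the run so you keep the option, then digest with proteinase K and match the salt in your standards. Protein would be my last choice, because mucus, mesoglea and coating proteins contribute signal without respiring.

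No normalization fixes poor oxygen or drug penetration into large clumps, so narrow the size range by sieving or hand-picking and spread sizes evenly across treatments. A phone photograph down the microscope before and after the run will reveal lost or displaced clumps. If your anemones are symbiotic, dark-adapt the samples and measure in darkness, remembering that the algae contribute to both respiration and DNA.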